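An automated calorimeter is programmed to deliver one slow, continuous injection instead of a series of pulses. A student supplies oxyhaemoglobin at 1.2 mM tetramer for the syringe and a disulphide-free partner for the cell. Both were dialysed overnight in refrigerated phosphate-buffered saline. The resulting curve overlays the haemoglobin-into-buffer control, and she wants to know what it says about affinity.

Does the curve rule out binding?

No. Whatever the injection schedule, millimolar oxyhaemoglobin kept overnight without reductant can give a false negative despite refrigeration. Oxidative damage is suspected, though not directly demonstrated.

What should she change?

She should dialyse new samples with fresh 1 mM β-mercaptoethanol, or promptly titrate the partner into 20–40 μM haemoglobin straight after gel filtration. Each run needs a matching blank.

How can she tell whether handling was responsible?

She can test a known binder. If it recognises protected haemoglobin but not her original stock, handling was at fault.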